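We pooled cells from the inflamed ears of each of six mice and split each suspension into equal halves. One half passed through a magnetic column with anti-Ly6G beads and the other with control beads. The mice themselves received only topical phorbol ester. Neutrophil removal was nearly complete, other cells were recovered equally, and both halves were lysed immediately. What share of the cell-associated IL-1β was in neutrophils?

Write the control signal as C = N + R, where N comes from neutrophils and R from the remaining cells. The depleted signal is D = R + G, where G is anything gained through treatment.

In living mice, repeated murinized anti-Ly6G can raise monocyte numbers, so G cannot be assumed to vanish. Here the antibody met the cells in a tube just before lysis, with no marrow or circulation to supply more. Thus G = 0, and ordinary subtraction holds. Calculate (C − D)/C for each mouse, using total IL-1β per half.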